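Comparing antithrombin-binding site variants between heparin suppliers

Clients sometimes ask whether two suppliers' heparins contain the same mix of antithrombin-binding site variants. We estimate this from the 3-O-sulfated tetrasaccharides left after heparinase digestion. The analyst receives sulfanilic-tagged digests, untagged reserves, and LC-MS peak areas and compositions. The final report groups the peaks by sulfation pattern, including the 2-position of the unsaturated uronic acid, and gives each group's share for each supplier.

Tetrasaccharides bearing a 3-O-sulfate frequently escape Δ4,5-glycuronidase despite having no terminal 2-O-sulfate. Grouping them by survival inflates the sulfated share. Because the enzyme favors an adjacent 6-O-sulfate, a supplier difference in 6-O-sulfation could also be misreported as one in 2-O-sulfation. Bovine intestinal heparin is especially vulnerable.

1. Keep the reserves untagged, because the tag's absorbance would interfere with step 5.

2. Dilute 100 µL of each tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of Δ4,5 2-O-sulfatase alone for 24 hours at room temperature. This is the decisive step, because it tests the position directly. Include an enzyme-free aliquot as the baseline and, ideally, a known 2-O-sulfated tetrasaccharide to demonstrate activity.

3. Compare traces at 265 nm. Score a peak positive when it gives way to a product 79.96 Da lighter, an adduct-corrected m/z drop of 79.96/z. Retention must change, which rules out in-source loss. Score unchanged peaks as probably free at this position.

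4. Balance lost area against gained area, since products often join existing peaks. Use fractions with differing isomer ratios to establish pairs. Investigate partial conversion, because coeluting isomers may belong in different groups.

5. Acquire diode-array spectra of the untagged compounds. The 2-O-sulfated ones peak about 2 nm below the usual maximum near 232 nm. So small a difference requires both kinds of reference under matching conditions.

6. Calculate shares from peaks with concordant results, and report tentative area separately so that it cannot create a false supplier difference. Separate glycuronidase cleavage corroborates a free 2-OH, but is not required of desulfated products, which can also resist.

7. Confirm any new structure that decides the comparison by NMR or a standard. These tests address neither other positions nor saturated ends, and their support comes from limited work with Flavobacterium enzymes.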